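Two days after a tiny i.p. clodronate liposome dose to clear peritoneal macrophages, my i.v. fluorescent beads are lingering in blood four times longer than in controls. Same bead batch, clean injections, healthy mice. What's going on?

Most likely the clodronate has also depleted Kupffer cells, and possibly splenic marginal zone and red pulp macrophages. Liposomes drain from the peritoneum through the diaphragmatic lymphatics into the blood, where they are taken up by the same cells that clear your beads. Even 0.0625 mg per mouse (12.5 µl of a 5 mg/ml stock) can remove most Kupffer cells within a day, and two days is around peak depletion.

The quickest check is to section liver and spleen from these mice. Stain liver for CLEC4F and TIM4 alongside F4/80, and spleen for MARCO, CD169 and F4/80. Use frozen sections and aqueous mountant, since xylene damages polystyrene beads. Fewer Kupffer cells and fewer beads in the liver would largely settle it. If cell numbers are normal but each holds fewer beads, consider impaired uptake after liposome loading, although that is much less likely at 48 hours with a tiny dose. A matched PBS liposome group will test for an effect of the lipid itself.

There may be no dose that empties the cavity and spares the liver. To check with your preparation, try your current dose alongside threefold and tenfold dilutions, with about three mice each and a constant injection volume of 100 to 200 µl. Invert the stock gently before diluting and remix before each injection, because liposomes settle and can deliver more than you intended. At 48 hours, measure bead clearance, Kupffer cells and absolute numbers of F4/80-high, ICAM2-positive lavage cells. Normal clearance alone doesn't show that the liver was spared.

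If no dose separates the two, a longer interval may restore clearance. Kupffer cell numbers generally recover over about two weeks, though marginal zone populations take longer, and you would need to confirm that the cavity is still depleted. However, the liver refills with monocyte-derived cells that initially lack TIM4, so normal counts can hide replacement. Count Kupffer cells without requiring TIM4, report the TIM4-positive fraction, and retest clearance.

Otherwise, use peritoneal lavage with a sham control, or myeloid Gata6 knockouts, accepting that both give partial depletion. You can also return purified cavity macrophages to depleted mice and look for rescue of your main phenotype. Without an independent test, don't attribute a phenotype in these mice to peritoneal macrophages alone.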